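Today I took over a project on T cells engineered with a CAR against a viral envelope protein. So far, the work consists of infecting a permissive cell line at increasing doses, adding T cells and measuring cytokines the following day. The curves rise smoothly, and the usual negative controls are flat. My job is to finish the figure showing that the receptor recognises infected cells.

I should start by asking what in those wells carries antigen. The infected cells presumably do, but so do the virions they shed, and both become more plentiful with dose. Particles alone could therefore produce these curves with the same flat controls. Extra washing won't settle it, because shedding continues during coculture.

My priority is a plate without target cells. I'll combine 50,000 T cells per well with no virus or purified virions at 0.5–8 infectious units per cell, then measure cytokines at 24 hours. Our CAR goes beside an irrelevant CAR and non-transduced cells, with anti-CD3/CD28 confirming that each can respond. If virus stimulates ours alone, it recognises virions. I can't assume the answer, since this has been examined in few systems.

The figure also needs evidence from the targets, so I'll add surface staining of unpermeabilised cells and a lysis assay against control T cells. Those panels must carry the recognition claim. Meanwhile, my cytokine legend will say that the stimulus could be cell-bound antigen, particle-bound antigen or both.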